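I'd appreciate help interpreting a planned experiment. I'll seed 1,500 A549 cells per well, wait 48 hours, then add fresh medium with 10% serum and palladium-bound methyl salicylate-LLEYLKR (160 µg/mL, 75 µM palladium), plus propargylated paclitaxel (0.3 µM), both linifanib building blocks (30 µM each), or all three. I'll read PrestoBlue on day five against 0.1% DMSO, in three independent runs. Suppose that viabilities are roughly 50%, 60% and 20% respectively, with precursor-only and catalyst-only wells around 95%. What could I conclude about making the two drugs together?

The first question is whether something other than drug formation explains the lost viability. Palladium at 75 µM for five days could plausibly be toxic, but it would need to cause a loss of 40 to 80 percentage points, and catalyst-only wells lose about five. Those wells also exclude substantial interference with PrestoBlue by the complex. The precursors are similarly harmless alone, provided that this control includes all three together at matched DMSO. Toxicity thus requires both catalyst and substrate, as expected if depropargylation releases paclitaxel and Suzuki coupling produces linifanib.

The second question is whether both reactions proceed in the same well. They could compete for palladium, but the metal is in 250-fold excess over the paclitaxel prodrug, and serious inhibition should leave the combination near 50 to 60%. Conversely, the boron reagent might reduce palladium and accelerate uncaging, so that extra paclitaxel supplies some of the added effect. Viability cannot exclude this, but the building blocks already give activity with catalyst alone, and there is little reason for a trace of prodrug to stop that reaction. Formation of both drugs is the simpler explanation.

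The third question is how much to make of 20%. Independent effects predict 0.5 multiplied by 0.6, or about 30% viability, and slightly more after correcting for the controls. The observed value is somewhat lower, but merely additive drugs with steep dose-response curves can produce a gap of that size.

The results would support the conclusion that one palladium peptide drives both reactions in serum-containing culture, and that making the drugs together suppresses A549 cells more than making either alone. They would suggest synergy without establishing it. LC-MS of the single and combined reactions would confirm both products and their yields, and a dose matrix of the authentic drugs would be needed for a synergy claim.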